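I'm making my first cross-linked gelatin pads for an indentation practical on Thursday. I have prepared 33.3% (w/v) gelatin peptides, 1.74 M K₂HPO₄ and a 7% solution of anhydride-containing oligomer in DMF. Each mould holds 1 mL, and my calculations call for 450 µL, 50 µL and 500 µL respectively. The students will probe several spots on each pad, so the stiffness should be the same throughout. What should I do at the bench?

Start with only the 450 µL of peptide and 50 µL of phosphate. Expect a white precipitate. Mix hard for 30 s or longer, until it has fully redissolved. Only then add the 500 µL of oligomer, vortex for 5 s and pour promptly.

If you combine everything at once, or finish with the phosphate, cross-linking can begin around undissolved material and leave soft, patchy pads. Don't reduce the phosphate to prevent clouding, because it keeps the amines reactive. Clearing isn't established for every gelatin, so try one tube before Thursday.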